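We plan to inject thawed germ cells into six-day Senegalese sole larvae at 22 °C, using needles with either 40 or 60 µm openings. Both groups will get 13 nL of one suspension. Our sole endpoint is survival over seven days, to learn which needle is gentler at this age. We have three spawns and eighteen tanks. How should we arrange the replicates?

Best answer: Grafting this early invites doubt, because a host organ may be receptive only at a particular point in development. That is the suspected reason why sole given germ cells on day 6 show less than half the incorporation of those injected as metamorphosis begins, around day 10.

Your larvae may well incorporate few cells. To mislead you, however, that would have to feed into your measurement, and you are counting survivors, whether colonised or not.

Keep day 6. Randomise each spawn among six tanks, two per needle and two uninjected, and analyse tanks as replicates with spawn as a block. The uninjected tanks supply the background mortality, around a fifth at this age, against which to judge each needle.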